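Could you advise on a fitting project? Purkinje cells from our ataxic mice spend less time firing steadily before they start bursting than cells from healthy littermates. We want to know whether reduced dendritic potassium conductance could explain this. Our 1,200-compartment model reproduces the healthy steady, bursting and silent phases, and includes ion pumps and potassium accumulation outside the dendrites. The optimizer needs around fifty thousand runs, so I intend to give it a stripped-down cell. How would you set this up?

I would first make sure that simplification doesn't mimic your phenotype. Merging branches leaves a short dendrite, which alone can abolish steady firing. The optimizer might then distort potassium conductance to compensate for a geometric error. Loading the dendrite with more membrane is unlikely to cure that, so build in a long, narrow, excitable bridge.

First, carry over your soma and condense the tree into three cylinders joined end to end. Using the radii r and lengths l of the branches in each, set its radius to √(Σr²) and its length to Σ(lr)/Σr.

Second, add the bridge just after the soma, with your dendritic channels and cable properties. Try 400 µm long and 3 µm across. Only the two farthest cylinders get spiny-dendrite capacitance, while the bridge and the next get the smooth value.

Third, divide your full dendritic area by that of all four cylinders to get C. Apply it as a multiplier to their capacitance, calcium shell depth, and channel, pump and exchanger densities.

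Fourth, and above all, adjust the bridge with healthy conductances and your own axial resistivity until every phase is reproduced, keeping C current. Extend it if the cell goes straight into bursts. Should bursts drop out, explore both ways. Too much length can do that, but so can too little, as in neocortical pyramidal models.

Fifth, divide the potassium accumulation coefficient by C and refine it to match healthy tonic duration. Faster accumulation also resembles your phenotype, so freeze this coefficient and the geometry before fitting the mutants.

Sixth, inspect somatic and dendritic traces from both models. You want steady firing free of calcium spikes, then one with each burst. If pumping drives the cycle, stepwise sodium-potassium pump block should yield unbroken bursting before depolarization block.

The evidence behind this design is just a qualitative match to one model, so rerun your best fits in the full cell. The bridge isn't a real structure, so test synaptic responses before any circuit work.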